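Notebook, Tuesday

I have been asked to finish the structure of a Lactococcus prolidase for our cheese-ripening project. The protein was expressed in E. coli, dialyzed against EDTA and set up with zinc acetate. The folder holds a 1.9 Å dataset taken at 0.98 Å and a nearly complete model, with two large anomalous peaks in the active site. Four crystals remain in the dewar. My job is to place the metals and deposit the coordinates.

What do I actually know about those atoms? I know what went into the drop, but this enzyme folded inside a cell. Manganese picked up there could have survived EDTA and refused to exchange. I don't know how often that happens, so I need to test our crystals.

The peaks don't help, because both metals produce them at this wavelength. Nor will refinement, since zinc placed on manganese just settles near 0.8 occupancy.

So I need beamtime before I polish anything. I'll back-soak a spare in zinc-free solution and record its fluorescence, looking for manganese at 5.90 keV and zinc at 8.64 keV. Then I'll collect from that one crystal at 0.98 and 1.305 Å, straddling zinc's 1.283 Å edge, with Friedel mates unmerged. Both anomalous maps get the same model phases and resolution limit, and sulfur peaks will be my yardstick for noise.

At the longer wavelength, zinc should shrink to a fifth, whereas manganese should grow about 1.6-fold. Iron or nickel would grow too, so I'll let the spectrum supply the name. Only then will I refine and deposit.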